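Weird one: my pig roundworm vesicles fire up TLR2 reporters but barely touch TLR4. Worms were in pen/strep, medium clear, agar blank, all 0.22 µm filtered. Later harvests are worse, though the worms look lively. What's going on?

My best bet is mycoplasma or a relative, carried in with the worms and growing in the culture. They have no cell wall, so penicillin does nothing, and they can tolerate streptomycin, pass a 0.22 µm filter, leave medium clear and fail to grow on ordinary agar. They also co-purify with vesicles and have potent TLR2 lipoproteins but no LPS. Growth over time would explain the later harvests.

Next comes other gut flora surviving inside the worms. Anaerobes won't show on aerobic plates, their vesicles pass the filter, and Gram-positives and Bacteroides both favour TLR2. The worms' own lipids could also be responsible, but I'd expect fairly steady activity per particle, so compare harvests at equal doses.

The quickest check is a broad Mollicutes PCR plus general 16S qPCR on saved early and late pellets, with medium processed without worms as the blank. Sequence anything that rises, and test the reporter cells too. Meanwhile, treat an aliquot with lipoprotein lipase, alongside mock-treated vesicles and an FSL-1 control. Lost activity supports bacterial lipoprotein, though worm lipids can be affected too. Dependence on TLR6 rather than TLR1 would fit mycoplasma or some Gram-positives. Polymyxin B and endotoxin assays won't settle this.

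If it's mycoplasma, set those preps aside and keep them away from your cell lines. Start fresh worms in small separate groups, with ciprofloxacin to control it. Wash at 37°C in saline with 10 µg/mL ciprofloxacin, 200 U/mL penicillin, 200 µg/mL streptomycin and 1.25 µg/mL amphotericin B (four 15-minute washes, then three of an hour). Culture with all four at half those concentrations and change the medium daily, checking motility, vesicle yield and activity against worms without ciprofloxacin. For other flora, let the sequence guide the antibiotic. Either way, discard the first day's medium and collect over the next two days, as adults deteriorate by about day four. Test each day's harvest for mycoplasma alongside plating, and pool only those that pass both. Antibiotics won't rescue existing preps, because the lipoproteins remain.

If the PCRs are clean, run an iodixanol gradient and see whether activity follows the vesicles, then check the active fractions by proteomics against worm, pig and bacterial databases. I'd want that before crediting the worm, since bacterial vesicles can band at similar densities.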